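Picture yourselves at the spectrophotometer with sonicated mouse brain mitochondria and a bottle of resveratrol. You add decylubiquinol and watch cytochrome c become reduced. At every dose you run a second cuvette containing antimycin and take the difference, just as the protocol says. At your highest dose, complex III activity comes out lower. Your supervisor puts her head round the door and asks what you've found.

Before answering, ask which cuvette changed. A difference shrinks when the total falls, but also when the antimycin rate rises. Resveratrol is redox-active, and a side reaction competing for substrates can run faster with the enzyme blocked, so even your matched blank can mislead you.

Plot the total, the antimycin rate and their difference in identical units. Compare each with its own preparation's vehicle, with confidence intervals. If only the total fell, that supports inhibition. If the total held and the background rose, tell her you suspect interference and haven't demonstrated inhibition.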